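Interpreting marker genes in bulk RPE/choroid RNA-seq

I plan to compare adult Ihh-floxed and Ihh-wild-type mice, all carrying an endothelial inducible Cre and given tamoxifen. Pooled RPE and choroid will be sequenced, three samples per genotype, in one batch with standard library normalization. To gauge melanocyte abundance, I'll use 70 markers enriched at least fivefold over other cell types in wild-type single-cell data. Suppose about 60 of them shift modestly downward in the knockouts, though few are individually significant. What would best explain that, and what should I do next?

Let's picture each bulk signal as a cell type's share of the tissue multiplied by its expression per cell. Losing some melanocytes would nudge nearly all their markers down together, with few reaching significance in three samples per genotype. Those markers move together, though, so we don't have 60 independent confirmations.

Could any marker set fall like this? Standard normalization centres the typical gene, and these libraries share a batch, so we'd need a bias that selectively lowers cell-specific genes. That is unlikely, and plotting other cell types' markers checks it at no cost. Recovering less choroid relative to RPE could shift the set, but it would have to track genotype and would also pull down stromal and vascular markers.

Could each melanocyte simply express less? Bulk data can't exclude that, but a modest drop across most of a broad identity set fits abundance more naturally than a change in one pathway.

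Our best reading is a modest reduction in choroidal melanocytes after endothelial Ihh loss. Next we should confirm the shift sample by sample, then count melanocytes per choroidal area in matched sections or flat mounts, using a nuclear marker such as SOX10 alongside TYRP1 and bleaching pigment if necessary.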